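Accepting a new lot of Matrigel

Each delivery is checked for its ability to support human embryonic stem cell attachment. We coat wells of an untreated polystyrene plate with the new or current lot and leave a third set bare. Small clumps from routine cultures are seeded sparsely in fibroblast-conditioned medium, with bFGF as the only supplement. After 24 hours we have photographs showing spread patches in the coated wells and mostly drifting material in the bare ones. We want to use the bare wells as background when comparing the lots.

Use the bare wells as background, as planned. They would be a poor negative control if the medium also contained Y-27632. With that ROCK inhibitor continuously present at 10 µM, sparse human ES cells in conditioned medium can attach to untreated plastic and grow as separate cells without any coating. Here the only supplement is bFGF. Conditioned medium without inhibitor leaves most cells unattached, so attachment above background can be credited to the Matrigel.

1. Confirm from the plate record that all wells received equal volumes of the same well-mixed suspension. Clumps settle quickly, and unequal loading can resemble a difference between lots.
2. Remove the medium and rinse every well twice with warm PBS containing calcium and magnesium. Pipette against the wall so that loose material leaves without stripping attached patches.
3. Fix all wells together in 4% paraformaldehyde for 15 minutes, then wash. A common stopping time gives each condition the same opportunity to attach and grow.
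4. Permeabilize, block and stain for Oct3/4 with a nuclear counterstain. The few cells remaining on bare plastic may be differentiating, and the purpose is to measure retention of stem cells.
5. Count Oct3/4-positive nuclei at the same preset positions in each well. Choosing fields by eye favors the best patches.
6. Average the replicate wells and calculate relative attachment as (new lot − bare) ÷ (current lot − bare). Subtraction removes the small contribution that does not depend on coating. A value near one indicates similar performance.
7. Judge any shortfall against the variation between replicate wells, and repeat a borderline result with a fresh coating. Matrigel that warms during handling can gel early and coat unevenly.
8. Carry a separate culture through a routine passage on the new lot before releasing it. Overnight attachment alone does not establish that colonies will stay healthy.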